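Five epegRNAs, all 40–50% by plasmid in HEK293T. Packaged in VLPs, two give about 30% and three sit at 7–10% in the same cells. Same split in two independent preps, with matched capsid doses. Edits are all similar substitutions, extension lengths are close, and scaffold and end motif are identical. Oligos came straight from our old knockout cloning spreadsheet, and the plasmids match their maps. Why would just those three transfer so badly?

My first suspect is the 5′ end of the spacers. Knockout spreadsheets often add a G automatically for U6 transcription, leaving some guides with a 21-base spacer and an unmatched first base. Those plasmids would still match their maps. At some targets that G cuts VLP editing severalfold, probably by weakening guide loading and perhaps slowing nicking. Sustained plasmid expression can hide a guide handicap that matters with one brief VLP dose.

Align all five spacers to the genome and see whether the extra G follows the split. If so, reclone one poor guide as the native 20-mer, even if it starts with T, and as G followed by positions 2 to 20. Make sure the overhang doesn't add another G. The better version depends on the target, so package both beside the original and a good guide, and compare at matched doses below saturation. If nothing was added, check for non-G starts, which often work but can reduce expression or shift the start site.

Otherwise, I'd consider two causes:

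- Those three may simply be slower editors, with 40 to 50% being your transfection ceiling. Titrate the plasmids down tenfold and a hundredfold and read at 48 hours. If the split appears, screen primer binding site lengths and add silent changes to evade mismatch repair.
- They may load poorly for other reasons, since equal capsid doesn't mean equal guide. Look for runs of four Ts or extensions that pair with the scaffold or packaging aptamer, then compare guide per capsid by RT-qPCR. Redesign the offending stretch or increase the guide plasmid share.

If neither helps, try a neighbouring protospacer, preferably one naturally beginning with G.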